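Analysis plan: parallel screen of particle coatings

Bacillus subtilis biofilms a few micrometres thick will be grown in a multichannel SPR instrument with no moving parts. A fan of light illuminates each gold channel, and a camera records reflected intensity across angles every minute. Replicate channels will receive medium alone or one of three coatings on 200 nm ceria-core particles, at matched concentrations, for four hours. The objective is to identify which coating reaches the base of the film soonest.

A ranking by resonance shift could label penetrating coatings as failures, because biofilm loosening can lower the angle for roughly eight hours despite particle arrival. We will instead fit each camera profile for minimum reflectivity R, which rises with scattering near the gold. Automatic per-frame rescaling will be disabled. Coatings will be ranked by the speed and size of sustained increases in R(t) − R(injection), after subtracting medium-only changes and allowing for replicate variation. Waveguide features may vanish and will not be tracked. Because validation is limited and restructuring also raises R, confocal imaging will verify depth.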